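Blocking N-type calcium channels can raise the calcium entering a neuron's dendrite. These channels activate potassium channels that end the voltage spike, so the blocked cell has a wider spike and admits calcium by other routes.

In oxygenated lake water, BES is added to silence methanogenic microbes. Yet it can stimulate methane production, possibly by photosynthetic bacteria, making the methanogens' share look too small. Both blockers disturb a second process that feeds the measurement.

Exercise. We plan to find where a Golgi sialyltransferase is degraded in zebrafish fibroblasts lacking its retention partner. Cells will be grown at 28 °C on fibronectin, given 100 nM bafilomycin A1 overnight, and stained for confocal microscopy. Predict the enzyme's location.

Solution. Here too the blocker reaches beyond its intended job, which can invert the result. The intended job is stopping digestion, and the second process is transport, since the same pump acidifies the Golgi. In mammalian cells, prolonged treatment can rescue such proteins in the Golgi, apparently by blocking exit. Suspect this in fish, where it would understate lysosomal delivery.

The stain therefore need not mark the normal site of degradation. To test for delivery, omit bafilomycin and isolate lysosomes from wild-type and mutant cells. Blot for the enzyme and for small fragments that microscopy may overlook. Because digestion can leave almost nothing, compare untreated cells with cells given E64d, leupeptin and pepstatin A for 24 hours. Extra enzyme or fragments in mutant lysosomes would support delivery.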